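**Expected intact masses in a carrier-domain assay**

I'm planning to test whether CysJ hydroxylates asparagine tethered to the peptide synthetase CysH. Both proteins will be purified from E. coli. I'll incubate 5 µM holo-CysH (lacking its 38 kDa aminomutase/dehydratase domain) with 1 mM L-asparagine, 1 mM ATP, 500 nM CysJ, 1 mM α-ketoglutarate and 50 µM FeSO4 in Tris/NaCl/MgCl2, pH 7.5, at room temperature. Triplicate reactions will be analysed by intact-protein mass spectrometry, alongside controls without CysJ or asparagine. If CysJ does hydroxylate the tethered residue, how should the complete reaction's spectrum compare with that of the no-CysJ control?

Loading asparagine onto the phosphopantetheine thiol adds 114 Da to holo-CysH, and hydroxylation adds another 16 Da. The deleted aminomutase/dehydratase domain is not needed for loading, and its absence prevents it from processing the product further. A 16 Da step is small on a protein this large, but it is measurable in well-desalted, high-resolution spectra, and the no-asparagine control will reveal any oxidation of CysH itself.

The no-CysJ control should therefore show loaded protein at holo +114 Da, whereas **the complete reaction should show a new peak at holo +130 Da, 16 Da heavier**. The +114 Da peak should shrink with conversion, and some unloaded holo-CysH may remain in both.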